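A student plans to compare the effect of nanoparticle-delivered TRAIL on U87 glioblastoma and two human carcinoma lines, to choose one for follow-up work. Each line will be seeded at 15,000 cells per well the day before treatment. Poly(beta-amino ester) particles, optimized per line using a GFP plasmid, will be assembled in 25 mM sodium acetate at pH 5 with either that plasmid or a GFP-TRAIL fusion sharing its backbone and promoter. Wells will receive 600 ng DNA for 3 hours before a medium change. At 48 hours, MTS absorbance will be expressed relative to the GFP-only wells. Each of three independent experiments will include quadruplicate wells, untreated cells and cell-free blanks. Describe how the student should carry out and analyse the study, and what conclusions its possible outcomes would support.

Poly(beta-amino ester) particles carry plasmid into cells, where expressed TRAIL can trigger apoptosis in susceptible producers and their neighbours. MTS reports the remaining metabolic activity, and the GFP-only wells account for particle, buffer and DNA toxicity.

The student should treat as planned, subtract blanks, average the quadruplicates and express GFP-TRAIL as a percentage of GFP-only for each line. Lines are then compared using the three experiments as replicates. Comparing GFP-only with untreated wells shows delivery toxicity.

A reproducible reduction indicates a TRAIL-dependent loss of viable cells, and the largest identifies the best follow-up candidate. Little change means that line responds poorly to this treatment, whether through TRAIL resistance or lower expression.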